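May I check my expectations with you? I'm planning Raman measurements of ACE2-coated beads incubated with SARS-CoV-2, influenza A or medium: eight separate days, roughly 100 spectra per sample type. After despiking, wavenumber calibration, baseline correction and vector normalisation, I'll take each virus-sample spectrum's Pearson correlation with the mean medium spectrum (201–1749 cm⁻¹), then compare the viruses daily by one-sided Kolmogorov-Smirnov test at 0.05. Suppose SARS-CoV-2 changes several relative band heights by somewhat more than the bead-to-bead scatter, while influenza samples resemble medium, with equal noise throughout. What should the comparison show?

Your correlation measures spectral shape, so changes in relative band heights will survive normalisation and reduce similarity to the medium mean. Noise also lowers correlation, but equal noise affects both viruses alike.

I considered whether Pearson's mean subtraction could determine the outcome. It removes only a constant offset, so it would hide the effect only if the change amounted to an offset plus overall scaling. Changes in several relative band heights don't fit that description, and an uncentred cosine measure should give the same ordering.

Daily sample size matters more for consistency. With 100 spectra per virus each day, significance requires a gap between cumulative distributions of roughly 0.17, which your effect should comfortably exceed. If 100 is the total across eight days, the threshold is roughly 0.5, and some days could miss it.

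You should see influenza correlations clustered high, like those of medium, and SARS-CoV-2 correlations shifted lower with some overlap, even if both are close to one. Expect significance on most or all days. Set the alternative so that the SARS-CoV-2 cumulative distribution lies above the influenza one, since that corresponds to smaller correlations.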